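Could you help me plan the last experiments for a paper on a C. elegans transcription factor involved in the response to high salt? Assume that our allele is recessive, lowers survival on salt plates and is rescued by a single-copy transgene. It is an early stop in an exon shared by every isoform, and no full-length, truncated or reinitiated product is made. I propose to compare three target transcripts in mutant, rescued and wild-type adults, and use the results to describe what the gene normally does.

Your design is suitable, and you can interpret it in the usual way. Extra caution is needed when a recessive, rescuable allele encodes an altered transcription factor. Such a protein can repress its targets and produce a defect that deletion would not. Knocking it down in the mutant then reveals the problem by reversing the phenotype. Your stop eliminates the product of every isoform, so you already have the null against which such alleles are judged.

1. Grow synchronized adults of your three strains in parallel, using independent cultures as replicates.
2. Split each culture between ordinary and high-salt plates, and collect both groups together before animals begin to die.
3. Measure the three transcripts against reference genes that are stable in salt.
4. Report resting levels and induction separately, and check that the transgene corrects each difference.

Reduced induction would show a positive role in the salt response, while raised resting levels would point to a repressive role. Skip RNAi in the mutant, and write up the rescued defects as consequences of losing the gene.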